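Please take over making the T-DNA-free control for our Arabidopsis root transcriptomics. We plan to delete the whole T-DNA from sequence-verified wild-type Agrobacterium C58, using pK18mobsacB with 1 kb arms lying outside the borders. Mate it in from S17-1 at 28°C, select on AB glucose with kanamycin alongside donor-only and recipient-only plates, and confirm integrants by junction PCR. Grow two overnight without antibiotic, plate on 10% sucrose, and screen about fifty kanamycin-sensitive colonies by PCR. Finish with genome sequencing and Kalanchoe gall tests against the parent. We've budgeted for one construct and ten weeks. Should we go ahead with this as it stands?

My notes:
I have one construct to work with, so first I need to know that one deletion can remove everything. Octopine strains have separate T-regions, but C58 carries a nopaline Ti plasmid with a single T-DNA of roughly 25 kb. Arms outside the borders remove both borders too, while the vir genes lie elsewhere. That should leave a bacterium that still attaches and delivers Vir proteins, which suits a T-DNA-free comparison in roots.

Could the size of the deletion make fifty colonies too few? Equal 1 kb arms would ideally resolve half to deletion and half to wild type, though the longer excision may be less favoured. Even at one deletion in ten, fifty colonies give me better than a 99 percent chance, and at one in twenty I still have about 92 percent. The Ti plasmid sits at around one or a few copies without induction, so mixed copies should segregate during outgrowth and plating. Any lingering T-DNA would show in the sequence reads.

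Next I consider the selections. S17-1 is auxotrophic and should not form colonies on AB glucose. C58 can throw spontaneous kanamycin resistance, but the recipient-only plate measures that and junction PCR excludes it. Broken sacB will give some sucrose survivors, yet those retain kanamycin resistance and drop out before my fifty are counted. Two integrants also protect me against one culture being overrun.

The most misleading outcome would be losing the entire Ti plasmid, because that also gives no T-DNA and no galls. Growth at 28°C is well below curing temperatures, and genome sequencing will show whether the vir region and pAt remain intact. As for time, I allow two weeks for cloning, three for mating and resolution, and four for galls with sequencing alongside, leaving one spare.

I find nothing here that the plan does not already handle. I am confident of getting the right strain and reasonably sure of the ten weeks, so I will go ahead as written and start on the arms.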